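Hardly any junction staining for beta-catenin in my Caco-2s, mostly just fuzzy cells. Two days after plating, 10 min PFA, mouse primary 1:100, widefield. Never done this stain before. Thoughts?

My first bet is permeabilisation, since you don't mention any. Beta-catenin sits on the inner face of the membrane, and PFA alone gives antibodies poor access. After your 10 minutes in 4% PFA, add 0.2% Triton X-100 for 10 minutes, then block in 3% BSA for 30 to 60 minutes. Use the primary at 1:100 overnight at 4°C and the secondary at about 1:500 for an hour, with three five-minute washes after each. Rinse the live cells in PBS containing calcium and magnesium, because cadherin junctions loosen without calcium.

If you already permeabilise, the next suspect is the culture. Caco-2 cells should show some beta-catenin wherever they touch at two days, but sparse, spreading cells have immature contacts and more cytoplasmic signal. Look at the centres of the largest islands on your existing slide. If the outlines are better there, grow the next batch to three to five days past confluence.

Widefield haze could also be contributing, especially as the cells get taller. Use a 40x or 60x oil objective with cells on #1.5 glass, and focus upwards from the base, since the sharpest outlines often lie several microns higher. A good stain should give an obvious chicken-wire pattern without needing a confocal.

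Finally, check that the antibody is validated for immunofluorescence and recognises total beta-catenin, as phospho-specific ones may show little at junctions. If everything is bright and fuzzy, try 1:400 too.

For the next run, I'd use confluent coverslips and compare PFA plus Triton against methanol at minus 20 for 10 minutes, with a no-primary control for each. Methanol needs no Triton and often gives crisper junctions. If the controls look just as fuzzy, you're seeing secondary background or autofluorescence. Add a rabbit E-cadherin co-stain if you can borrow one: sharp E-cadherin outlines without beta-catenin under either fixation would tell you to replace the primary, provided your anti-mouse secondary works elsewhere.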